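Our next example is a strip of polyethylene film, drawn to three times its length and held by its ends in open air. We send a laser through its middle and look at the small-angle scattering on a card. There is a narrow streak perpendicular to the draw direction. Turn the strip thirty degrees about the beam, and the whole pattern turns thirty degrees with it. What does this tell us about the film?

When a sample sits between glass rheometer plates, such a streak may come from the apparatus, so you image the empty plates at several rotations before believing it. Here, though, no plate supports the film, and the pattern turned when only the film turned. A streak from the stationary optics would have stayed put. We can therefore take the ordinary reading. Long objects scatter most widely across their short dimension, so the film has micron-scale features elongated along the draw direction. Their axis lies ninety degrees from the streak.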